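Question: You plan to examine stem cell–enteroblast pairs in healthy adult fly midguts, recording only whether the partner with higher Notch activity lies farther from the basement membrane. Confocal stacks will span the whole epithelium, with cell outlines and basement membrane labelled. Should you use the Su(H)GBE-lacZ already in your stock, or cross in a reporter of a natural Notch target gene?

Model answer: Tilted tissue might seem to confuse position, but full stacks allow distances to be measured from the labelled membrane itself.

A subtler issue is that unequal signals share one detection limit, so the smaller may be recorded as zero. Indeed, Su(H)GBE-lacZ leaves stem cells at background, although they have low Notch activity that E(spl)mβ-lacZ reveals. This would spoil any conclusion about whether, or how much, stem cells signal.

Here only the order within each pair is recorded. Reading the weaker partner as zero cannot move it above the bright enteroblast, so another reporter would give the same ranking. Use the existing Su(H)GBE-lacZ stock, find the brighter partner, and compare the two distances.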